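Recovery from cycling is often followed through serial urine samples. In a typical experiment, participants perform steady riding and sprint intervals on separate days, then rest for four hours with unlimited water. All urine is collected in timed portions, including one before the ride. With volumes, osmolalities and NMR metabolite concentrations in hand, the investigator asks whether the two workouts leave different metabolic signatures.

Work on the raw table should come first. Heavy drinking can lower osmolality severalfold, and dividing an unchanging signal by it produces an equally large apparent surge. Whichever workout causes more drinking then acquires a spurious signature.

1. Confirm that peaks remain quantifiable in the thinnest urine, since fitting software can assign numbers to noise. Count readings beneath the quantification limit for every workout and interval, and abandon comparisons dominated by them. Keep scattered low readings with a flag, and handle nondetects by censoring instead of filling them in.

2. Graph concentration against osmolality on log scales. Look for a slope around one, checking individual workout and interval groups in case real production obscures it. Set aside metabolites that stay level for study without division. This takes judgment about precision, as no threshold has been validated.

3. Calculate log(concentration/osmolality) for the metabolites that pass both checks.

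4. Question any profile that peaks just as osmolality bottoms out. Multiply concentration by volume to see whether excretion also differs between workouts over the same interval.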